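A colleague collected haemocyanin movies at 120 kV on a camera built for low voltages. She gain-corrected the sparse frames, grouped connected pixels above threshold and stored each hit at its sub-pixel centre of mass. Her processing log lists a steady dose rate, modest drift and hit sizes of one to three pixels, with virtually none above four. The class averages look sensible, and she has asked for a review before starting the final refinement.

Most people would start with centres of mass, and here that is the right choice. It goes wrong when a sensor designed for 300 kV is used at lower voltage and produces many events of five or more pixels. Weak outlying charge then shifts the calculated position, so dividing each large event's count equally over its footprint works better.

Her log shows essentially no events that large. Compact hits have no extended tail to pull the position astray. She should keep the movies as counted and proceed with refinement.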